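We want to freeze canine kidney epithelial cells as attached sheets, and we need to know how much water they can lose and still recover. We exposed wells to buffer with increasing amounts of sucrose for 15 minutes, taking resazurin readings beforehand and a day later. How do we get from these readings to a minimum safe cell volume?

The natural first move is to convert the highest harmless sucrose osmolality, M, into a volume. Water leaves until osmolalities balance, so the relative osmotically active volume is v = M₀/M, where M₀ is isotonic.

But the plate reports all injury. As a simple model, write yield as Y = f(v)g, where f describes shrinkage and g describes anything else the solution does. One curve cannot separate these factors. Nor can you assume that g = 1 for sugar, since sucrose can harm attached endothelial cells more than NaCl at equal nominal osmolality.

Two excluded solutes at equal M give equal v, so f cancels:

Y(sucrose)/Y(NaCl) = g(sucrose)/g(NaCl).

Therefore, run both side by side in the same buffer, from 500 to 4000 mOsm/kg. Match them by osmometry, because treating sucrose as ideal overshoots the top by roughly 30%. Calculate Y as each well's after/before ratio divided by that of identically washed isotonic controls.

Agreement supports shrinkage as the cause, while divergence suggests something additional. Choose M below the decline of the worse curve, and only then calculate v. Laboratories disagree about the gap, so establish its size and direction in your kidney cells.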